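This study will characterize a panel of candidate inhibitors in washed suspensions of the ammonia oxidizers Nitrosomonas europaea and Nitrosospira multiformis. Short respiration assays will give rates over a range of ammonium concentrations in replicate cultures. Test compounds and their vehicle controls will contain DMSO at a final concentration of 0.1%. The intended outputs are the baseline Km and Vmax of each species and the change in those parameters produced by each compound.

The obvious analysis would treat the vehicle fits as the baseline. We will not assume that they qualify, because this concentration of DMSO decreases both apparent parameters by approximately a third in these species while leaving the fits good. Results are mixed across laboratories, so we will determine the effect in our own system and apply no fixed adjustment.

Before collecting data, we will record the largest bias acceptable for Km and for Vmax. Each independent culture will then supply both a vehicle series and a solvent-free series, at the same pH and temperature. Both series will extend to saturating ammonium, since the loss of activity shows mainly at the plateau.

We will estimate the parameters for every series by nonlinear Michaelis–Menten regression. Within each culture, the percentage change in each parameter will be calculated as 100 × (vehicle estimate − solvent-free estimate)/solvent-free estimate. We will report the mean change and its confidence interval for each parameter and species, treating the culture as the unit of replication.

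Agreement will require that the entire interval for Km and the entire interval for Vmax fall within the recorded bounds. A nonsignificant test will not count as agreement, and neither will normal growth or an unchanged Vmax/Km, since that ratio holds steady when both terms decline together. Where intervals are too broad for a decision, we will add replicates.

Compound effects will be calculated relative to the matched vehicle, with DMSO equal at every dose. This keeps a solvent-driven fall in both parameters from being read as uncompetitive inhibition by the compound. Whether DMSO alters measured potency is not established, so these results will be labelled with their solvent concentration.

Vehicle estimates will be presented as a species' baseline only if both parameters meet the agreement criterion. In every other case, the baseline will come from the solvent-free series.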